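A layer can be attached well enough to survive preparation and still come away when a new liquid arrives. Later measurements then belong to a surface that nobody intended to study.

In histology, thin slices of a rigid, porous aerogel implant withstand wax embedding and cutting, yet fall off common adhesive slides in the staining baths. Poor contact with the slide is a possible reason. The empty space can be misdiagnosed as a cyst.

In cell culture, intestinal glands that sit firmly in their usual magnesium-containing buffer can be shed when magnesium is omitted, probably because their attachment proteins require it. Glands lost during washing take their hormone with them, so the culture appears to produce less.

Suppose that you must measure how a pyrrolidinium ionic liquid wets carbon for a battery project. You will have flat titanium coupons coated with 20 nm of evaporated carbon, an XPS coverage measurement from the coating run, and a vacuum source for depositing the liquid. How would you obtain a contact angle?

Match the parts:

- **Attached layer:** the implant slice, the glands, the carbon.
- **Support:** the slide, the dish, the titanium.
- **New liquid:** the stain, the magnesium-free buffer, the ionic liquid.
- **False reading:** a cyst, low hormone output, and possibly an angle for "carbon" that is pulled toward titanium's value.

A histologist can change the slide coating, but your materials are fixed, so control the dose. Imidazolium liquids can displace evaporated carbon even when XPS first showed full coverage. On indium tin oxide, 20 nm opens by about 200 monolayers, and by 100 with a short-chain triflate. Your pairing may behave differently and needs testing.

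Deposit 25, 50, 100, 150 and 200 monolayers, keeping undosed coated and bare coupons for reference. Then inspect between droplets by SEM at 20,000–100,000× for exposed metal, confirming with AFM steps of roughly 20 nm. Take your contact angle from a dose below any damage, away from the coating's edges.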